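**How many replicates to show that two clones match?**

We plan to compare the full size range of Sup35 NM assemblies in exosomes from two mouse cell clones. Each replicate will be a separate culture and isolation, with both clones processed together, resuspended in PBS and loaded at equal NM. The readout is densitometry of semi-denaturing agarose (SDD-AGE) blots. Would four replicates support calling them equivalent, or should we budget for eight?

**Best answer**

Pseudoreplication is the usual objection, but your separate cultures dispose of it. What concerns me is that a single signature stands for a whole family of structures. Members without that signature are overlooked in every repeat. Some peptide fibrils lack the X-ray peak used to recognise β-sheets, possibly because they pack obliquely, although infrared spectroscopy finds the sheets.

Your signature is a smear of SDS-resistant polymer. Small oligomers dissociate or crowd together near the monomer, so eight replicates could make you confident of a false equivalence.

Preparations with similar SDD-AGE profiles can have very different amounts of these oligomers, so change the readout first. Treat unlysed exosomes with 0.005% glutaraldehyde for 15 minutes at 37°C, quench with Tris, and only then add SDS for SDS-PAGE and blotting. Budget for exosomes containing only soluble NM, which can smear although their lysate doesn't. Measure the fractions in monomer, discrete oligomers and larger material, and let their variation in a pilot set your replicate number.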